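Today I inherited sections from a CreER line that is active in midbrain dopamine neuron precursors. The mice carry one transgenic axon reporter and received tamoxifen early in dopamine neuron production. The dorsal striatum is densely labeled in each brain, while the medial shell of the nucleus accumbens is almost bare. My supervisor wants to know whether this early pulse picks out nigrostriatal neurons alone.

These images arise when Cre recombines a reporter and the neuron then makes enough of it to fill its axon. Accumbens-projecting cells could complete the first step and fail the second in every brain, which would mimic selectivity. Before answering, I will try this reporter at the induction time when a broad nuclear reporter shows those cells tagged most heavily. A shell that remains bare would make today's negative uninformative. I will also repeat the identical early pulse with a reporter at a different locus. Until then, accumbens-projecting neurons remain possible members of the tagged population.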